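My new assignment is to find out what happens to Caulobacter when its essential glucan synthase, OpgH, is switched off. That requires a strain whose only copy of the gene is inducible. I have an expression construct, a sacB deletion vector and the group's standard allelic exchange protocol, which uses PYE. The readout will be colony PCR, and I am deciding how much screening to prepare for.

Each deletion band on such a gel comes from a cell that integrated the vector, excised it through the opposite arm and survived to form a colony. Equal arms suggest half the candidates will be deletions, but only if survival is equal too. For OpgH in PYE, the share may be almost zero, even though a completed strain grows well there with inducer.

So I need different medium more than I need extra PCR tubes. I will use M2G plus inducer from transformation recovery through integrant selection, outgrowth, sucrose selection and patching, allowing three to five days per plating at 30°C. Later constructs will go in the same way.

About 24 sucrose-resistant, kanamycin-sensitive candidates should suffice, checked with primers outside the arms and then for inducer dependence. If all are wild type, I will reexamine medium and complementation first.

PYE's low osmolarity is a plausible cause, but it is unproven, and I have no measured recovery rates to rely on. For another envelope gene, I would try both media side by side.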